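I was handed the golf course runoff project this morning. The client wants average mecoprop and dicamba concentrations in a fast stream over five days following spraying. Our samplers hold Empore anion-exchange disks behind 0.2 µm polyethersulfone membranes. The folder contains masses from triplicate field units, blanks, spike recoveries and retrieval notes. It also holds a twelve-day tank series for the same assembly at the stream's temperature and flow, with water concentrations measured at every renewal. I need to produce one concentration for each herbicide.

My first question is whether the disks could last the exposure. Bare ones can begin losing their integrity after around seven days in fast river water, which would make the end of a twelve-day series difficult even to process. That lifetime is only loosely established, but it is why I keep bare disks for screens of one to four days. Ours were behind membranes in both tank and stream, and covered disks can be expected to last a couple of weeks. The concern does not apply, so I will do the standard calculation.

1. I will review the blanks, recoveries and retrieval notes as I would for any batch, treating tank and field masses consistently.
2. I will confirm that the tank water was replaced before the samplers had cleared about 10% of it, then calculate its mean concentration from the readings before and after renewal.
3. For each herbicide, I will fit the tank masses to M(t) = M∞(1 − exp(−kt)), where M∞ is the equilibrium mass and k is the rate constant. The half-time is ln(2)/k.
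4. I will regress mass on time up to that half-time. Dividing the slope in ng/day by the mean concentration in ng/L gives the sampling rate Rs in L/day.
5. I will compare the field period with the half-times. These can be as short as about six days even with a membrane, so I expect five days to fall within the linear range, and my fits will show whether it does.
6. I will calculate C = M/(Rs × 5) for each field disk, with M in nanograms, and report the mean and spread of the triplicates.

Nothing in this design calls for new hardware or another tank run. I can work out both averages from the folder I have.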